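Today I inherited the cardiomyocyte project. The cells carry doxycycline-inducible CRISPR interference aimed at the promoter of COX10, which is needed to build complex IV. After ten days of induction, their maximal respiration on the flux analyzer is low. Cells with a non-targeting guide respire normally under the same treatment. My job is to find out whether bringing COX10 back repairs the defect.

Most people would start by washing out doxycycline and measuring again. But that also lifts a brake on mitochondrial translation, which cells already struggling to assemble complex IV may feel far more than controls do. A rebound limited to the knockdown line could reflect either change, so an interaction test cannot credit COX10.

I will therefore hold doxycycline constant and supply COX10 from a cDNA whose promoter lacks the guide's target. After titrating it to near-normal protein levels, I will randomize impaired cultures to that construct or empty vector. Washout becomes a side comparison, along with uninduced cells, drug-treated non-targeting cells and healthy cells given the construct. I will measure respiration, protein and cell number at baseline, early and late.

Recovery on the drug would support rescue. Recovery only after washout, especially ahead of the protein, would point toward doxycycline, once I have checked delivery, overexpression and cell loss. Findings on this sensitivity are limited and mixed between labs, so I will also test the drug on cells depleted with siRNA.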